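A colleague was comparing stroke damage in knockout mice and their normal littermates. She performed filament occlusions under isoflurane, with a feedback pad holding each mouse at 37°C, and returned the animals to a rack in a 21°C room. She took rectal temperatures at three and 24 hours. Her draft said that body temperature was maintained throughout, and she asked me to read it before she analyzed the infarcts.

Her readings cannot support that sentence, because they skip the period when cooling is most likely. Isoflurane dilates skin vessels and suppresses heat production, and regulation can stay impaired after the gas clears. Rats recovering at 21°C, even untreated controls, can sink to roughly 34.5°C about 45 minutes after waking. Stroke fever is no dependable counterweight, since hypertensive rats sit around 37–38°C after filament occlusion even when warmed. The dip estimate rests on limited evidence from rats without stroke, so she needs her own values for mice.

I recommended piloting sham and stroke mice of both genotypes, with implanted loggers reading every five minutes for 24 hours and a thermometer beside the cages. She should compare each mouse's minimum, time to minimum, and time below a preset threshold such as 36°C. Absolute values matter too, because both genotypes could be equally cold. Since cooling protects the brain, any infarct difference needs confirming under measured normothermia, with cages half over a 37°C mat for about six hours, or longer if temperatures fall afterward.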